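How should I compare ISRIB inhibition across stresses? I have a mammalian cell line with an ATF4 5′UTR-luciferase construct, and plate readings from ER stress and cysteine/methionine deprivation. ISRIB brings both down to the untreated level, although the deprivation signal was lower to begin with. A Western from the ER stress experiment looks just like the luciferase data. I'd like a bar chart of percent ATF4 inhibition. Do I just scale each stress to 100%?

You need one more measurement first, which is endogenous ATF4 in the deprived cells. Under cysteine/methionine deprivation, ISRIB can wipe out the reporter response yet leave a band somewhere between the fed and starved intensities. Agreement during ER stress does not transfer, and scaling both stresses to 100% would conceal how little range your deprivation signal has.

Start by running untreated cells and each stress with and without ISRIB, in replicate. Use tunicamycin as your benchmark for complete inhibition. Take the luciferase and Western samples at the same time after treatment.

Next, plot reporter fold induction over untreated cells. Where that is small, reaching baseline is poor evidence that the response has gone.

Then calculate 100 × (S − I)/(S − U) for every combination of stress and assay. S means stress alone, I means stress plus ISRIB, and U means untreated. The percentage becomes unstable as S − U shrinks toward the spread of your replicates, so flag such cases and show the underlying signals.

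Finally, draw two bars per stress, one for the reporter and one for the protein. Any statement about ATF4 abundance should follow the protein bar.

Don't discard your ISRIB because of a leftover band. A blocked tunicamycin control establishes that it works, and continued eIF2α phosphorylation is expected because the drug acts after that step. A dose series will tell you whether inhibition plateaus. ATF4 transcript and protein decay measurements address regulation that the construct misses, while luciferase lacking the upstream open reading frames tests whether scarce amino acids limit enzyme production.

The reason for the disagreement has not been settled. It comes from HEK293T cells at 200 nM, and differing collection times may play a part, so determine its extent in your line. It has not been reported for ER stress or HRI activation, nor established for other GCN2 triggers.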